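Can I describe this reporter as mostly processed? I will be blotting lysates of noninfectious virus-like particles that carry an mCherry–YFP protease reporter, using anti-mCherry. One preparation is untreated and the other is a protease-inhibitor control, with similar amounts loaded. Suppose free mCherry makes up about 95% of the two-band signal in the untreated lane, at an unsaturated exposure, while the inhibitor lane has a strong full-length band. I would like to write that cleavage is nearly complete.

Go ahead and write that cleavage is nearly complete if that is what the blot shows. Measure the product, P, and the precursor, U, subtract background, and report P/(P + U) as the anti-mCherry ratio, with the inhibitor lane shown next to it.

There is a known problem with these reporters in particle lysates. Anti-mCherry returns a cleaved fraction several times below that from anti-GFP, and imaging mCherry release, which needs no transfer, is more in line with the higher number. Free mCherry is probably under-detected. Someone with a faint product band should therefore check the YFP half and a transfer-free assay before declaring cleavage poor.

Your product band would already dominate the lane. If some free mCherry went undetected, true cleavage could only be higher than your ratio, which strengthens your statement. The strong precursor in the inhibitor lane also shows that the full-length fusion transfers and is recognized, so its near absence from the untreated lane is meaningful.

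You need no second antibody or calibration for this claim. Use the blot as planned.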